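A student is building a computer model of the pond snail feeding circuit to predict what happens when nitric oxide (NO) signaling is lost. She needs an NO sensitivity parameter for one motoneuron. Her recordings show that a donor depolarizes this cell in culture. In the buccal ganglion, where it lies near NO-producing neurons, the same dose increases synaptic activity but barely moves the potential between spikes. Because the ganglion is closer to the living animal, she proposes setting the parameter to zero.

Repeat the donor application in ganglia with NO synthesis suppressed before assigning the parameter.

**Question 1. Why could zero give the wrong prediction?**

The donor tests only the effect of additional NO. Neighboring cells may already release enough to saturate the response, even without synapsing on the motoneuron. This is called occlusion. In that case, losing NO would remove a standing depolarization, while her model would predict no direct change. The extra synaptic activity does not establish that inhibition cancels the response, because excitatory and inhibitory events can increase together.

**Question 2. Which measurements does she need?**

She should incubate one group of ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, and another in vehicle for the same time. If necessary, she can extend the incubation until any recovered response levels off.

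She then applies the culture dose of donor, which bypasses the blocked enzyme. Each response is the potential between spikes at 30 seconds or 3 minutes minus the potential before application. She compares the inhibited and vehicle groups directly, with the culture response as a reference. She should also check that inhibition makes the baseline more negative and that an NO scavenger does likewise.

Cadmium and low-calcium saline are poor substitutes, since they can reduce NO synthesis and silence the calcium-activated potassium channels on which NO acts.

**Question 3. How should the outcome enter the model?**

Recovery toward the culture value supports an NO-sensitive cell whose response is near saturation at rest. Simulated loss of NO should then hyperpolarize it. Without recovery, she should examine incomplete inhibition, drug access, opposing input, and changes caused by culturing before choosing zero.

Evidence for this mechanism is limited, and recovery does not measure NO itself, so she should also run the model with partial saturation.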